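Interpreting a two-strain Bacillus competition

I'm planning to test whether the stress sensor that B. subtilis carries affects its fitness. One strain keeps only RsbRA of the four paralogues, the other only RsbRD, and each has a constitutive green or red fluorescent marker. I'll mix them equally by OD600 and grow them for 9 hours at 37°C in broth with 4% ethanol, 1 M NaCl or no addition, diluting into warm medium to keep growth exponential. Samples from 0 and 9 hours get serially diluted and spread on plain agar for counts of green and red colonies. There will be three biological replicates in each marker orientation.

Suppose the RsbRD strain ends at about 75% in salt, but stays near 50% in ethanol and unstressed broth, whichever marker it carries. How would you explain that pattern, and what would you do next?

Going from 50% to 75% is a threefold change in the strain ratio, equivalent to about 1.6 extra doublings. If the cultures manage roughly ten doublings in salt, that is an advantage of around 15 to 20%. It follows the sensor through the marker swap, and its absence from the other two conditions argues against a general growth defect in the RsbRA strain.

Since a chain gives only one colony, could RsbRA simply be undercounted? Salt can alter cell separation, but chaining shared by these otherwise matched strains cancels from the ratio. To produce the whole result, RsbRA would need three times as many cells per colony-forming unit as its competitor in the same flask, only in salt, and after the mixing involved in dilution and spreading. That is a lot to ask of exchanging one sensor, whereas altered stress tolerance follows directly from what these proteins do. Both control the sigma B response, and its timing and strength determine how much protection a cell gains and how much growth it sacrifices.

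The best explanation is therefore a real, salt-specific fitness advantage of RsbRD over RsbRA. Next, sample the competition at short intervals after adding salt, recording total counts as well as proportions. An early jump would point to better survival or recovery, and a steady climb to faster growth. Then compare a sigma B reporter in both strains under salt and ethanol to see which response accompanies the advantage.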